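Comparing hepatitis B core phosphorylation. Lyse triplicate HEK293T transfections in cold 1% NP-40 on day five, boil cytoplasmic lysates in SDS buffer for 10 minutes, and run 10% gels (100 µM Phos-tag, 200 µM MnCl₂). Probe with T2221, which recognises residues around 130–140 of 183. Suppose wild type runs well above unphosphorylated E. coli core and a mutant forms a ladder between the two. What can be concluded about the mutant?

The mutant is less phosphorylated than wild type and is present as a mixture of partially phosphorylated forms, provided the pattern holds across the three transfections.

Manganese-bound Phos-tag transiently binds phosphate groups during electrophoresis, so phosphorylated protein migrates more slowly. The E. coli core marks the unphosphorylated position, and the strongly retarded wild type represents heavily phosphorylated core. Bands between them indicate molecules that carry some phosphate, but generally less than wild type. Boiling in SDS dissociates capsids and dimers, so the ladder is not a series of assembly intermediates.

Could the antibody distort the comparison by preferring certain phosphorylated forms? The main phosphorylation sites lie in the arginine-rich C-terminal domain, from about residue 150 onward. T2221 binds upstream of this, on denatured protein, so it should detect the different forms similarly. Both samples also undergo the same cold lysis, and the retained wild-type shift argues against general phosphate loss during handling.

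The rungs should not be read as exact phosphate counts, because retardation depends on the position of each phosphate as well as the number. Nor does the gel identify the affected sites or distinguish reduced kinase action from increased dephosphorylation. Those are separate questions, for site mutants or mass spectrometry. The result can be recorded as partial, heterogeneous hypophosphorylation of the mutant core.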